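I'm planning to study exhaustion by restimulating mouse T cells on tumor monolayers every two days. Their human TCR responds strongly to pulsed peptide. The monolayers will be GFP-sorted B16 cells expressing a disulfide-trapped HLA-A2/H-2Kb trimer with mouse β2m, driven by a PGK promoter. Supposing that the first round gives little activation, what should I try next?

Look first at where a familiar design has been fitted to an unfamiliar scaffold. Success in all-human or all-mouse proteins doesn't assure success in a mixture, even with the ligand fastened in place.

Your chimeric trimer is a known example. With mouse β2m and the trap, it can be wholly unrecognized by a competent TCR, for reasons still unexplained. You could mistake that for too little antigen and spend weeks on promoters. Switching to Y84A is a poor bet too, since it can fail equally with mouse β2m.

Rebuild with human β2m, restore tyrosine 84, remove the linker cysteine and add H74L. That is the best-supported combination, although we can't say which part does the work. Test it against an irrelevant-epitope version, with pulsed targets as the positive control, and include undiluted supernatant in the cytokine assay. If it stays silent, vary the β2m species and groove substitutions separately, and choose by specific T-cell response.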